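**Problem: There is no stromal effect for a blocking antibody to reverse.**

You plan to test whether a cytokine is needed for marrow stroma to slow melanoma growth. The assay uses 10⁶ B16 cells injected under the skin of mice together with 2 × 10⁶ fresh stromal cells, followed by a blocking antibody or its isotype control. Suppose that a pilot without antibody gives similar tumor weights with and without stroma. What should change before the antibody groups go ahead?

**What to suspect first:** The stromal dose may be too high. With subcutaneous B16, fresh marrow stroma suppresses growth at one cell per ten tumor cells, barely does so at one to one, and leaves growth close to that of controls at two to one. A flat pilot at your ratio does not show that the cells are inactive. Adding more, the usual response to a weak effect, takes you further from the dose that works.

**What to do:**

1. Postpone the antibody groups. They cannot show a loss of suppression until there is suppression to lose.
2. Prepare flushed mouse marrow and remove its CD45-positive cells. No additional purification or time in culture is needed.
3. Leave the B16 dose at 10⁶ and cut the stroma to 10⁵. Do not reach the new ratio by adding tumor cells, because it isn't established whether the ratio or the absolute stromal number is what counts.
4. Verify the dose response locally, since findings vary from one laboratory to another. From a single preparation, inject one group with 10⁵ stromal cells and another with 2 × 10⁶, each mixed with the B16 cells. Give a third group B16 only.
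5. Collect and weigh the tumors after about two weeks.

**How to read the repeat:** If the tumors in the 10⁵ group are smaller than those in both other groups, the pattern applies in your laboratory and the original dose was hiding the effect. Do not count the presence of tumors as a failure, because even a working dose suppresses growth only partly.

**Next step:** Once the reduced dose gives suppression, use it for the blocking antibody and isotype groups, and include tumor-only mice under each treatment. Judge the cytokine's role by whether blocking it narrows the gap between tumors with and without stroma.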